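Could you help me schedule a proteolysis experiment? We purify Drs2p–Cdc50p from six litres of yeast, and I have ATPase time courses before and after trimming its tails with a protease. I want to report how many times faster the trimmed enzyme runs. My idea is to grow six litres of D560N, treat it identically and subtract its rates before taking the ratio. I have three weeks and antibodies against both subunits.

Spend the first few days making E342Q, and use that as your inactive sample. D560N, which lacks the phosphorylated aspartate, expresses very poorly in yeast and brings Cdc50p down with it. Six litres is unlikely to be enough. It would also carry less of any contaminant associated with the complex, and a wrong subtraction badly distorts a ratio whose denominator is small. E342Q disables dephosphorylation while retaining Cdc50p and wild-type yield.

1. Once the construct is ready, grow small cultures of wild type and both mutants together. Blot equal amounts of total membrane protein with both antibodies. If both subunits are scarce here, adjusting the purification will not recover them.

2. Purify on a pilot scale. Load eluates representing the same culture volume next to serial dilutions of wild type. Matching the lanes for Drs2p would conceal any shortage.

3. Work out r, the mutant's yield of complex per litre over the wild type's, and grow 6/r litres. Expect about six for E342Q. The D560N deficit is known only qualitatively, so rely on your pilot for its size.

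4. Prepare wild-type and E342Q eluates identically, and split each into intact and trimmed portions. Assay all four with and without phosphatidylinositol-4-phosphate, with phosphatidylserine throughout. The difference is the lipid-stimulated activity of the complex.

5. Compare the intact samples' backgrounds per volume of eluate, however clean the gel looks. Avoid concentrating a scarce mutant to match, since its background could rise roughly 1/r-fold.

6. Accept E342Q if both subunits are at normal levels, its background is similar and the lipid does not stimulate it. Separately, confirm that it cannot rescue a DRS2 deletion strain.

Trimming may itself change the lipid requirement, so subtract the matching E342Q rate and report the trimmed-to-intact ratio for each lipid condition, provided the intact rate is clearly above background. Save D560N for work requiring no phosphoenzyme, because E342Q should still be phosphorylated.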